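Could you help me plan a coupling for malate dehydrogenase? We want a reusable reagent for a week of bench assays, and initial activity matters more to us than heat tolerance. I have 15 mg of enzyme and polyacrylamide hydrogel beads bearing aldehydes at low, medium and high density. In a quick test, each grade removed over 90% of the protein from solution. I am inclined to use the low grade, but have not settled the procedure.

Begin with the low grade, as you intended. The thing I check before recommending that is what lies between the reactive groups. If it is a water-repelling material like lignin, the enzyme can adsorb there, and a sparsely modified surface may give much less activity, probably through damaging contact with the backbone. Polyacrylamide hydrogel is highly hydrated and has little affinity for protein. That leaves distortion by too many covalent bonds as the relevant concern, and low density is the standard way to limit it.

First, measure the specific activity of the soluble enzyme by following NADH consumption at 340 nm with freshly prepared oxaloacetate. Use these assay conditions throughout.

Second, equilibrate a small portion of beads in the supplier's recommended coupling buffer. Avoid Tris and glycine, whose amines compete for aldehydes, and desalt the enzyme if it came in ammonium sulfate.

Third, offer 5 mg of protein per gram and mix gently. Sample the liquid until its activity levels off, keeping a tube without beads as a stability reference. Your yield is (activity offered − activity left in solution) / activity offered.

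Fourth, stabilize the linkages with the recommended reducing agent, deactivate leftover aldehydes as directed, and rinse until the washes contain no activity.

Fifth, assay a known mass of stirred beads, taking readings on the bead-free liquid. Record activity per gram, and calculate recovery by dividing the bound enzyme's specific activity by that of the soluble enzyme. This enzyme is fast, so diffusion into the beads may limit the observed rate. If recovery looks low, repeat with less protein per gram.

Finally, reuse one portion daily for a week. If it remains active enough for your assays, couple the remaining enzyme the same way. Move to the medium grade only if you need better retention or a longer working life.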